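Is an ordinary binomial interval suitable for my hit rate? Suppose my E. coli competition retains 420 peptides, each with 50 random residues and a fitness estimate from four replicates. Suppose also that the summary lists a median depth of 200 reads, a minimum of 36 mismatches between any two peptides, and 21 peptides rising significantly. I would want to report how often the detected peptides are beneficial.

Yes, it is. Counting sequences causes trouble when a library contains near-identical relatives, which can recur across replicates and form a family covering about a fifth of the retained set. In that case, families must be the units. But your closest pair would differ at 36 positions, so clustering at any cutoff from 6 to 29 would leave every peptide alone. You would have 420 sequences and 420 families, making the two calculations identical. Report 21/420, or 5% of detected peptides, with the usual binomial interval for n = 420.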